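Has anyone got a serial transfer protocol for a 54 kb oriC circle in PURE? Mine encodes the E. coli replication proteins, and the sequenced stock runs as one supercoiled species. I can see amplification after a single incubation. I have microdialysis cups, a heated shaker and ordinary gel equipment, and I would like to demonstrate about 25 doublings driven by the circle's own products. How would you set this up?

Your equipment should do. The most important addition is 8% (w/v) dextran 200,000 from the very beginning.

With ordinary mix, smaller circles can appear and outgrow yours. People often prescribe droplets for this, assuming such parasites are unavoidable. They probably form when large circles break and are religated, though, and curbing their formation can be enough for a run of your length.

1. Check expression on the complete circle, since small reporters hide shortages. Supply purified proteins in groups, then individually. Primase and single-stranded DNA-binding protein are likely limitations, which you can address with translation-enhancing N-terminal tags or codon optimization.

2. Flank oriC with inward-facing ter sites, and provide Tus, RecG, RecJ and exonucleases I, III and V. These limit aberrant products but will not stop small circles by themselves.

3. Put the dextran in both the reaction and the outer buffer for every round. Begin with 50 pM DNA in 10 µl against 150 µl, using a 6–8 kDa membrane. Shake for nine hours at 37°C.

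4. Maintain a parallel line without dextran through at least round three, as differences can appear late.

5. Finish intermediates before each gel by diluting an aliquot fivefold in replication buffer containing supercoiling and repair enzymes plus RNase A. Allow 15 minutes at 37°C.

6. Measure full-length supercoiled DNA against a dilution series on 0.5% agarose. Expect some linear DNA and material in the wells.

7. Divide output by input to get F, and dilute the unpurified reaction F-fold into fresh mix. Continue until the log₂(F) values total 25.

8. Confirm that F stays steady and smaller bands do not build up. Sequence the endpoint, because origin mutations can spread without changing size.

The evidence is limited to one dextran condition and short runs. Gels can overlook rare deletions, and dextran is not known to rescue a contaminated line. If you later go much longer or larger, retest, as you may need compartments then.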